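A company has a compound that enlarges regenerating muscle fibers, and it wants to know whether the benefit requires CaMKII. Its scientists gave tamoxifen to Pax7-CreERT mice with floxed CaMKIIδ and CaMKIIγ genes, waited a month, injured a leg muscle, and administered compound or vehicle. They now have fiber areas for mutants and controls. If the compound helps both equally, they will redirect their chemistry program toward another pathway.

That decision assumes the mutants lacked CaMKII. Yet early evidence indicates that dormant satellite cells can retain it for at least three months, so the compound could be working through leftover kinase.

Before redirecting anything, injure fresh tamoxifen-treated mutants and controls without the compound. Allow eight weeks of regeneration, during which cell division should deplete the protein. Verify its absence by western blot of myoblasts from a parallel cohort. Then reinjure the same muscle, give compound or vehicle, and measure fibers fourteen days later. Compare the compound's benefit between genotypes using those measurements.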